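When candidates have different working ranges, testing them all at one setting shortchanges those that it suits least.

Fruit fly nerves, for example, release extra transmitter when the muscle's receptors are partly blocked. Certain mutants fail to compensate in the customary low-calcium solution, yet succeed at physiological calcium, for reasons unknown. Normal flies manage in both, so the controls give no warning.

Likewise, lung cells taken from tissue need supporting fibroblasts in culture, but those fibroblasts can make stem-cell-derived lung cells lose their identity markers. Growing both alike understates their resemblance. In each case, a response to the test conditions passes for an inherent defect.

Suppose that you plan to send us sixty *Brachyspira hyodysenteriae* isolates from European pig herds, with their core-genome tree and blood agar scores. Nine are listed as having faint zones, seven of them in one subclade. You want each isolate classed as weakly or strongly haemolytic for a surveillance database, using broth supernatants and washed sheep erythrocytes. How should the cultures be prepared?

You need to choose a harvest point for many different strains, and any single choice may catch some away from their best. Density takes the place of the calcium level or the fibroblasts, and the risk is that a capable isolate enters the database as weak. The analogy can't tell us which density to use. It is a particular, unexplained fact that some isolates are weak on agar and at OD600 0.25, but fully haemolytic at about 0.55.

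The lung cells can each be given their preferred conditions. We don't know your isolates' preferences, so we recommend harvesting all of them at both 0.25 and 0.55, within about 0.05. Use independent cultures, with a strong reference and a weak control matched at each density. Begin with the two faint isolates outside the subclade, alongside one member of it. Enter an isolate as weak only if it falls clearly short of the reference at both harvests. If it catches up, enter it as strong in capacity and density dependent.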